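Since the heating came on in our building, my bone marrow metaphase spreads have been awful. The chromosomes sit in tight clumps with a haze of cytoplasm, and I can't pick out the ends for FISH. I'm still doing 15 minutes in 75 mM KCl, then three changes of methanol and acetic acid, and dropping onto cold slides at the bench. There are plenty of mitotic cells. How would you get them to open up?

Dry air is the likeliest culprit, because the fixative evaporates before the chromosomes spread. Aim for 50–55% humidity, or lay slides on wet paper towels over a warm water bath, drop the cells, and let them dry there. Compare with a bench slide from the same suspension under phase contrast.

If haze remains, wash twice more in fresh 3:1 methanol and acetic acid, dilute the suspension, and add a drop of fixative as the surface turns grainy. Stubborn pellets often open with 2:1 fixative.

If neither helps, extend the next harvest's KCl to 20–25 minutes, prewarmed to 37°C, and add the first fixative dropwise while mixing. A brief pepsin treatment before FISH clears residual cytoplasm.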